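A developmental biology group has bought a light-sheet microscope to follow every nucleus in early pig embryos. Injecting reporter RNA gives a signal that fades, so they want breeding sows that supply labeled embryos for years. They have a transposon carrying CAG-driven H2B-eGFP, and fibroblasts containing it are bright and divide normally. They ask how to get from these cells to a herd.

The usual route is to clone the brightest cells, but that rewards a property that may cost you the sows. Pigs with CAG-driven H2B-eGFP can be normal at birth and develop severe neurodegeneration at three to five months.

Consider where the signal comes from. Each fluorophore is attached to a histone, so more light means more histone fusion. Cultures carry that load for weeks, whereas neurons carry it for life. Excess fusion is the probable cause of disease, although this is unproven and no safe threshold is known.

It follows that expression should be merely sufficient. Use Cas9 to insert promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving the coding sequence, stop codon and native polyadenylation signal. The internal ribosome entry site (IRES) lets one transcript make actin and reporter separately. Expect about half the brightness, enough for chromosome imaging and compatible with healthy breeding pigs.

Clone verified heterozygous colonies with even nuclear signal. Before enlarging the herd, watch gait well past five months in both founders and progeny, and check signal at the embryonic stages you need.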